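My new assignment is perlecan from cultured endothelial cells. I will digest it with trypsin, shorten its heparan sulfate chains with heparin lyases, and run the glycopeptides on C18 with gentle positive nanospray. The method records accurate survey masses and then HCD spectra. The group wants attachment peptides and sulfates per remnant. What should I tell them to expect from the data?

I have a breakable substituent passing through two stages of very different severity. Heavy loss in the rougher stage need not mean heavy loss in the milder, since survival probably follows the energy delivered. I should predict each separately.

The fragments will very likely undercount. Reading them literally could make sulfated remnants seem bare, while dismissing the whole positive run could throw away usable totals in the survey scans.

For trimmed chondroitin sulfate glycopeptides, source loss appears limited, and one positive run gives the peptide from HCD and the sulfate number from the precursor. I can only suspect the same of perlecan. Heparan sulfate includes especially labile N-sulfates, and the chondroitin evidence itself comes from a single setup.

So I will promise peptides and provisional totals. I will spray near 1.8 kV, collect MS1 at 120,000 resolution, and fit each intact mass to peptide, sugars and a whole number of sulfates within 10 ppm. Then I will overlay traces 79.9568 Da apart. Real glycoforms should tend to separate, whereas source products should shadow their parents exactly. If shadowing is substantial, I will soften the source and label the existing totals as lower bounds.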